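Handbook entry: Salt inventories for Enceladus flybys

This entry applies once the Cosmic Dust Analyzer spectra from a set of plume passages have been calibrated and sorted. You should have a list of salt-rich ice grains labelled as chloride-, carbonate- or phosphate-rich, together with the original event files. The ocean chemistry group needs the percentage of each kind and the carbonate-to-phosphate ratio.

1. Mark each event as impact-triggered or ion-triggered, using its metadata. A recording started by Na⁺ lacks that line. Chloride and carbonate clusters still identify a salty grain, but phosphate-rich grains can miss the list entirely. Screening for signal quality will not restore them.
2. Find f, the list's impact-triggered share. If all k phosphate events are impact-triggered, f^k gives the probability of that coincidence. If most are, take the binomial tail.
3. If coincidence is unlikely, count every subtype among the N impact-triggered entries only. Divide each count by N and attach an exact binomial interval. This step matters most, because only about a third of entries qualify and the full list probably understates phosphate nearly threefold.
4. Build the carbonate-to-phosphate ratio from those same counts, since the raw ratio favors carbonate.
5. Supply the full-list phosphate percentage as a low estimate, because restriction overcorrects if phosphate grains trigger on impact more easily.
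6. Cut complete traces just after Na⁺ and see which remain salt-rich. The explanation rests on few events and needs this check.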